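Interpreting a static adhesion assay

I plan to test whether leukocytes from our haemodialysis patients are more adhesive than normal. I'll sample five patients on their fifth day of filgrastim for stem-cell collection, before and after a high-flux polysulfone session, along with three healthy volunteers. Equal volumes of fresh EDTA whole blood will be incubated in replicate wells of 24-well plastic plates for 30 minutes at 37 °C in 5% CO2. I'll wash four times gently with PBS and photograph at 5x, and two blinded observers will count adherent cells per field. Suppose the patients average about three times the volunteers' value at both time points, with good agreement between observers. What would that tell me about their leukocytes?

The number of cells left in a field depends on how many you added as well as how readily each one sticks, and equal blood volumes won't give you similar inputs here. By the fifth day of filgrastim, white counts are commonly around 30 to 60 × 10⁹/L, against roughly 4 to 10 in healthy volunteers. Neutrophils, which readily attach to plastic, rise proportionately more. A threefold difference in input would be enough to explain your result, and you are likely to have roughly fivefold or more. The patients' cells could therefore be less adhesive individually and still give three times the count. Dialysis won't remove that excess, so it would appear at both time points, and observer agreement only confirms the counting.

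EDTA is a second problem because it chelates the magnesium and calcium that integrins need. What survives your washes will largely reflect cation-independent sticking or incomplete washing, so even a corrected count would say little about normal integrin-mediated adhesion. Filgrastim also changes neutrophil maturity and adhesion molecule expression, so any real difference per cell could come from the drug rather than from kidney failure or dialysis.

The result would tell you that the patients' blood leaves more cells on plastic per unit volume, most likely because it contains more leukocytes. It would not show that those leukocytes are more adhesive. Get a full blood count and differential on every sample, then use heparinised blood to isolate neutrophils, plate equal numbers in medium containing calcium and magnesium, and report the percentage of input that adheres. To attribute a difference to the patients' renal condition or its treatment, sample them off filgrastim or compare them with healthy donors on the same day of mobilisation.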